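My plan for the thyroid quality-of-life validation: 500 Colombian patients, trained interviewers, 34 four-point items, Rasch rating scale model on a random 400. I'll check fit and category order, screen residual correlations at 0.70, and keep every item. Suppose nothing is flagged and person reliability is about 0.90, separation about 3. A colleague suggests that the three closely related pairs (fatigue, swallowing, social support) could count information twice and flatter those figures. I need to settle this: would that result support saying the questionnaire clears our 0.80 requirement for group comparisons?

Your colleague's mechanism is real. The model calculates error as though answers were independent at a given trait level, whereas paired questions share something extra, and that error doesn't average away as assumed. Your 0.70 screen wouldn't exclude it either, since residual correlations roughly 0.2 to 0.3 above the average can indicate dependence.

But consider the size. Reliability of 0.90 means that error is about 10% of observed variance, so it would have to roughly double to take you down to 0.80. Even if all three pairs were perfect duplicates, they would add six covariance units to 34 variance units, assuming similarly informative items. That is roughly 18% more error variance, leaving reliability near 0.88 and separation near 2.7. Doubling the error would require much more widespread dependence than three pairs can supply.

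So yes, that result would support saying the questionnaire clears 0.80 for group comparisons in this population. To show your colleague, combine each pair into one summed item with its own thresholds and rerun the model, which keeps every question and should give roughly 0.88 to 0.90. Just don't describe passing the 0.70 screen as proof of local independence.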